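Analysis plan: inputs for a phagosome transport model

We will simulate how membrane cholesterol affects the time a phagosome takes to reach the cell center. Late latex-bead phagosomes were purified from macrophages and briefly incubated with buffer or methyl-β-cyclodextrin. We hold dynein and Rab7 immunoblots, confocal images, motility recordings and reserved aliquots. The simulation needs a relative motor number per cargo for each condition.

Each band reflects the number of organelles loaded multiplied by the protein remaining on each. Extraction can remove about half the Rab7 and flotillin while dynein stays attached and spreads out. Dynein/Rab7 would then read 1/0.5 = 2, giving the model twice the true motor number. Fitting motor number to declining transport would instead invent a loss.

We will therefore derive three separate inputs.

1. Motor number will come from reblotted aliquots, matched by optical density at 600 nm against a bead standard curve. We will divide treated dynein by control dynein within the linear range, reporting Rab7 separately.
2. Clustering will come from blinded circumference traces of at least 20 phagosomes per condition. Each trace's standard deviation measures patchiness, while the means should agree with the blot.
3. Activity will come from motile fraction and the speed of moving phagosomes.

Because findings differ between laboratories, we will fix motor number only after verifying retention in our samples. The model will not attribute delays specifically to dispersal, since Rab7 loss accompanies it.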